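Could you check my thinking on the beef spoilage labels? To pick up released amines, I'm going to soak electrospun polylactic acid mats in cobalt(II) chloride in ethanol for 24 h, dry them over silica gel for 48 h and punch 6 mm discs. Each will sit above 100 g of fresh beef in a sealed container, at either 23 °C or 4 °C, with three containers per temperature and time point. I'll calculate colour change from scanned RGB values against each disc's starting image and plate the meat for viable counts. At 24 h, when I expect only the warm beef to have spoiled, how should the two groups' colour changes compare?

I'd expect both groups to change colour strongly, from blue towards pale pink, with much less separation than their bacterial counts would suggest. The cold discs will probably look as though they have responded even though that beef is still fresh.

What bothers me is the starting state. Cobalt(II) chloride dried over silica gel is blue, and it turns pink as it takes up water, which is exactly how humidity indicator cards work. Beef has a water activity of about 0.99, so 100 g in a sealed container will bring the headspace close to saturation at either temperature. Cold air holds less water, but hydration of the salt depends mainly on relative humidity, and the meat is an effectively unlimited reservoir. The cold discs may change more slowly, but 24 h should be ample for a thin, porous mat. Polylactic acid won't protect salt sitting on its fibre surfaces.

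Could the amines still dominate? They can bind cobalt and may add a different hue in the warm containers, but they will be present in trace amounts against roughly 8,000 ppm of water vapour at 4 °C and 28,000 ppm at 23 °C. Because you compare each disc with its dry starting image, both scores will include the large hydration change. An amine response could even move the colour back towards blue or green and make the warm score smaller. Viable counts will confirm spoilage, but won't tell you what changed the dye.

Before using meat, I'd put discs over plain water at both temperatures, then test realistic ammonia or trimethylamine levels at the same humidity. Use humidity-equilibrated discs as the baseline, and scan them sealed so they don't dry out. If amines give a clear extra shift, run the beef trial with those wet controls. If they don't, you need a different indicator.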